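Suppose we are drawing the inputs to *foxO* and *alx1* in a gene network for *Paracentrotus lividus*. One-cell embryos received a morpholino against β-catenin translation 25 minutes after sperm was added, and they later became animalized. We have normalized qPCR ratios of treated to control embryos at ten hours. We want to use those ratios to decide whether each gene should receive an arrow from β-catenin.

Start with what produces the ratio. Let fertilization occur at time zero, let s(t) be the rate of β-catenin synthesis, and let the morpholino take effect at time T. The protein made before the block is

P(T) = ∫₀ᵀ s(t) dt.

Translation surges at fertilization, so P can be substantial even when T is short. The morpholino leaves this protein intact.

As a simplification, suppose a dependent gene activates normally once P exceeds a requirement K. A ratio near one then has two explanations: the gene is independent, or P already exceeded K. For skeletogenic genes in this urchin, about 20 minutes meets the requirement. Endoderm needs hours, so animalization occurs whether T is zero or 25 minutes.

To separate the explanations, drive P toward zero. Inject unfertilized eggs, fertilize them, and compare their ratios with those of siblings blocked later. Expect both genes to be lost only with egg injection, which earns them their arrows.

Treat 20 minutes as approximate. It comes from sparsely replicated photorelease work that could miss reductions under twofold.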